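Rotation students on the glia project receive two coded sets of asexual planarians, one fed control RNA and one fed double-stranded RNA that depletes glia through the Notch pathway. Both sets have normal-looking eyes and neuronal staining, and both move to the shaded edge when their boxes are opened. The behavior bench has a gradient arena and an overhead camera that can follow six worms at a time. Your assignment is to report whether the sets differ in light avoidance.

A single run on quiet animals may miss the difference. Depleted worms can keep up until they have been stimulated for a long stretch, so build the session around step 3.

1. Rehearse with leftover controls. If the treatment below disturbs their light avoidance, reduce it, because the comparison depends on their coping.
2. Close the blackout curtain, release six worms at the arena's center, and record five minutes. Do this for both sets to obtain reference values. Should one set already fail, step 3 will tell you little more.
3. Run the orbital shaker at 80 rpm for 20 uninterrupted minutes, with the LED lamp 30 centimeters directly above the dishes. Sustained stimulation is what brings out the weakness, and brief agitation may not. Give both sets the same dish type and volume of planarian water, and use a thermometer to rule out heating.
4. Go directly from shaker to camera for another five minutes. We do not know how quickly worms recover, so allow no dark adaptation and start dishes ten minutes apart to avoid a queue.
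5. Mark all positions at each minute, counting upward toward darkness. Stragglers stay in the data, since late arrival and nonarrival are the outcomes of interest.
6. Ask whether each set beats chance using one-sample t-tests against the midpoint, with Bonferroni correction and without time zero. Then compare the sets directly and compute (knockdown after − knockdown before) − (control after − control before), modeling batch and repeated readings. Values below zero point to a stimulation-dependent deficit.
7. Run some unshaken worms twice, in case repetition alone matters. Review speed and heading to tell sluggishness from disorientation, then stain for glia, since incomplete loss may weaken the effect.

Word your report cautiously. The procedure has had little independent testing, so repeat it on another day. It cannot separate the effects of light and shaking, or exclude a role for Notch in other tissues.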